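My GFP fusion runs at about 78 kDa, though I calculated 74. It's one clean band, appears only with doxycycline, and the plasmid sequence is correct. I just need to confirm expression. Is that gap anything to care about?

No, that gap is nothing to worry about, and you've confirmed expression. A 4 kDa difference is about 5%, well within normal error for SDS-PAGE, since prestained ladders are approximate and migration depends on a protein's charge and composition as well as its mass. A single doxycycline-dependent band from a sequence-verified plasmid is just what you want. Save the blot with the uninduced lane alongside, report it as running at about 78 kDa (predicted 74 kDa), and carry on.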